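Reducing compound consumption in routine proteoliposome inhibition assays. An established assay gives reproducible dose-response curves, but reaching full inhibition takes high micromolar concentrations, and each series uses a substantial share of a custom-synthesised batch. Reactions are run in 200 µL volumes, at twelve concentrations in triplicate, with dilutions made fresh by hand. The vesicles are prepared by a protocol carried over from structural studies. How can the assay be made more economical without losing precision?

Start by cutting the amount of lipid in each reaction. Protocols inherited from structural work often leave it at millimolar concentrations, where a hydrophobic inhibitor can partition mostly into the bilayer. Its effect then depends on its mole fraction in the membrane, so much of the batch is spent loading spare lipid. In that regime, tenfold less lipid can give the same inhibition with up to tenfold less compound.

To check, run a short dose series with the current vesicles undiluted and diluted threefold and tenfold, keeping substrate and DMSO constant. If the IC50 falls, adopt the lowest concentration that still gives a good signal. Recover signal by running longer within the linear range, or by reconstituting with more protein per lipid and confirming that the vesicles remain sealed. Dilution also lowers the protein concentration, so add empty liposomes back to one set: a return to the original IC50 identifies lipid as the cause.

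Check which lipids the protocol uses, too. In short, saturated mixtures such as DMPC/DMPA, an inhibitor that enters through the bilayer can need many times the dose, possibly because it penetrates poorly. This depends on the system, so titrate alongside a native-like mixture (4:1 POPE/POPG for an E. coli protein), matching lipid-to-protein ratio and preincubation, each with its own DMSO control. Switch if the dose falls and basal activity holds. If neither change helps, the compound is probably just weak, and the savings must come from the format.

There, reduce reactions from 200 to 50 µL in half-area plates, or to 20 to 25 µL in 384-well plates if the readout allows. With the curve already known, eight concentrations in duplicate are usually enough, with four around the IC50 and two towards each plateau. The highest doses dominate consumption (the top point of a threefold series uses about two thirds of the total), so drop redundant plateau points first and define full inhibition with a cheap reference inhibitor or protein-free vesicles. Moving to 50 µL duplicates alone saves sixfold.

Fresh hand dilutions can waste more than the wells consume. Make one small series in DMSO, store it in sealed single-use aliquots, and add it directly to the reactions, by acoustic dispensing if available.

Before switching, compare the old and new formats on three separate days, judging precision by the spread of log IC50. Report the lipid composition and concentration with every result, because values obtained under different lipid conditions may not be comparable.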